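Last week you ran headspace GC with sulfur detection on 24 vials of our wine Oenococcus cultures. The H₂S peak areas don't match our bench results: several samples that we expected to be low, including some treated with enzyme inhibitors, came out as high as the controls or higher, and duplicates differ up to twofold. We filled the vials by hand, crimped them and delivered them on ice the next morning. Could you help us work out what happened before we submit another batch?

The likeliest cause is that the vials changed overnight, since ice doesn't fully stop cultures releasing H₂S, while leaks and oxygen remove it unevenly.

1. Live cells can also resume production in the headspace oven. Remove them by cold centrifugation in full, capped tubes and deliver the same day.
2. Variable filling and sealing would explain the duplicates. Pipette identical volumes gently, crimp immediately with PTFE-faced septa, and reject caps that twist.
3. Inhibitors may shift pH and therefore headspace H₂S. Match the pH and include cell-free inhibitor blanks.

We should also check your chromatograms for saturation and run-order drift. Before another batch, send triplicates of one culture, fresh and held overnight, with and without cells, plus sulfide-spiked medium. If the fresh, cell-free vials agree but still contradict your results, check the bench assay for interference.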